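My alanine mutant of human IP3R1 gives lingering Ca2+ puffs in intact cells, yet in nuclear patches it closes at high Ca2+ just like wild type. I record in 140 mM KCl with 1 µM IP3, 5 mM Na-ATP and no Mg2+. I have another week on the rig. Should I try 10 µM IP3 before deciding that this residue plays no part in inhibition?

Raising IP3 is the customary next move, but it leaves free ATP saturating, which can erase a real difference in inhibition. Spend the week comparing both genotypes at 100 µM Na-ATP, near its EC50, keeping IP3 at 1 µM and omitting Mg2+. Rebuffer and measure free Ca2+. The curve will move right, so extend through 30, 100 and 300 µM, concentrating patches where wild type declines. Run 5 mM ATP alongside, since this behavior may not hold for every site. Extra mutant activity only at low ATP would indicate a masked defect.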